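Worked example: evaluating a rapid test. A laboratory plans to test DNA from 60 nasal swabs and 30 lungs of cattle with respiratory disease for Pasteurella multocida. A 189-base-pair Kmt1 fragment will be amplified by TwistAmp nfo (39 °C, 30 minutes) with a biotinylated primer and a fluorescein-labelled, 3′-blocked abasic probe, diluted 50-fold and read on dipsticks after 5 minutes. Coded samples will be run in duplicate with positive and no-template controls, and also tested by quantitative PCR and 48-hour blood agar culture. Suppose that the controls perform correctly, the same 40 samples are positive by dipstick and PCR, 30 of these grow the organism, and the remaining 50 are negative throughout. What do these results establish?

At 39 °C, primers can misprime on abundant bovine DNA, so off-target products carrying both labels deserve consideration. The blocked probe, however, must pair and be cleaved by Nfo before it can extend. To explain the ten culture-negative positives, artefacts would have to affect those ten of the 60 culture-negative samples, exactly the ones positive by PCR, while sparing all 50 others. That is implausible. Dead, antibiotic-suppressed, scarce or overgrown bacteria explain the difference much more readily.

Strip saturation could cause the opposite error. With typical concentrations of roughly 120 nM probe and 400 nM biotinylated primer, a 50-fold dilution leaves about 2 and 8 nM, or under a picomole of each per 100 µL. This is an ordinary dipstick load, and the probe supply caps the labelled product however much target is present. Thirty minutes also exceeds the roughly 10 to 20 minutes usually needed for amplification. No PCR-positive sample was missed, so neither saturation nor slow amplification changed a result.

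The results establish complete agreement with quantitative PCR in these samples: 40 of 40 positives and 50 of 50 negatives, with lower 95% confidence limits of about 91% and 93%. The dipstick also detected all 30 culture positives. Its apparent specificity against culture, 50 of 60 or 83%, most likely reflects culture's lower sensitivity. It is therefore supported as a rapid test for P. multocida DNA in these specimens, although detection alone does not show that the organism is alive or caused the disease.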